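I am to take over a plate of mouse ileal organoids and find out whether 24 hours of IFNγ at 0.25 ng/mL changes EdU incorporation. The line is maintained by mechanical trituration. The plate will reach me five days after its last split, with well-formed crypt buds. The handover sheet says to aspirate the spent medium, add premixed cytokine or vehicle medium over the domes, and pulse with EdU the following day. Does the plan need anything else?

My first check is what state the cells will be in when they meet the cytokine. Intestinal fragments given IFNγ within minutes of trituration can fail to establish, even at a concentration they would otherwise tolerate. If I were splitting and treating in one sitting, I would be mixing that early loss into an experiment about later growth. For these mouse cultures, I would then seed in plain growth medium and allow at least 90 minutes before treatment.

But this plate will be five days past its split. The organoids are already established, and nothing on the sheet involves disrupting or reseeding them. There will be no fresh fragments whose establishment could suffer, so a recovery period has no purpose here.

What I do need is ordinary care. I will aspirate without disturbing the domes, handle vehicle wells identically, and give every well the same EdU pulse. I can then read a difference in labeling as the response of established organoids to IFNγ. I will follow the sheet as written.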